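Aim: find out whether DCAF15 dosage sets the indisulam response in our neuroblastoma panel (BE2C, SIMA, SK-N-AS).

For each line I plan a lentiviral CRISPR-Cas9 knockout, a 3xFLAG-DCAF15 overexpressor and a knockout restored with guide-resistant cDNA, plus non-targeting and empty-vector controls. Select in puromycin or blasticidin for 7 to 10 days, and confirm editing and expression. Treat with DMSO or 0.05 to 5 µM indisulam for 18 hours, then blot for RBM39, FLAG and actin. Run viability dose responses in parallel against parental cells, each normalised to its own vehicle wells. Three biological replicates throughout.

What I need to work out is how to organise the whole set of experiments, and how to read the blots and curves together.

Indisulam recruits RBM39 to DCAF15, so more DCAF15 should mean more degradation and greater sensitivity, until something else becomes limiting.

Build and validate the knockouts and overexpressors first, then add the rescue using the second antibiotic. Confirm editing by sequencing, and compare DCAF15 levels by qPCR with primers that recognise both endogenous and introduced transcripts, since FLAG reports only the transgene. Within each replicate, run all derivatives of one line together, seeding blots and viability plates from the same passage. Read viability at about 72 hours, because death lags behind degradation.

Compare knockout with non-targeting, overexpressor with empty vector, and rescue with knockout, keeping parental cells as the common reference. Normalise RBM39 to actin and then to each derivative's DMSO lane. Fit half-maximal degradation and viability concentrations, along with maximal effects.

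Knockouts should retain RBM39 and resist the drug, although residual unedited cells may leave a partial response. Rescue should restore both effects, and overexpression should move both curves to lower doses. If overexpression shifts neither, endogenous DCAF15 is probably already sufficient. Degradation without a matching viability loss points to differences downstream of RBM39.

Plot the degradation midpoint against the viability midpoint for each line's derivatives. Resistance that is reversed by rescue establishes that DCAF15 is required. If both midpoints also fall together as expression rises above the parental level, DCAF15 dosage sets the response in that line.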